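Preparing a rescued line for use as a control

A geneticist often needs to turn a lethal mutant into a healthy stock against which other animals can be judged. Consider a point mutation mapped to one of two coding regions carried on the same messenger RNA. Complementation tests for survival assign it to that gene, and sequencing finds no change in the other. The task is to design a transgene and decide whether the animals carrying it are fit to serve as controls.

The default transgene should contain both coding regions, intact and naturally arranged. A mutation in a shared message may alter its stability or translation and so lower both proteins. Sequencing cannot reveal that loss. Complementation can miss it too, since staying alive may take less protein than behaving normally. Restoring only the named gene can thus produce a subtly sick control, beside which real impairments look small.

Begin by placing the complete fragment under a promoter already shown to rescue. Any untested promoter, including the native one, requires validation. Make a single-gene version for diagnostic comparison, and reserve catalytically dead versions for working out what each protein does.

Next, measure the partner protein on replicated western blots. Sample wild type, unrescued mutants and both kinds of rescued mutant at the same stage, before the mutants die. Divide each partner signal by its loading control, and divide that quotient by the corresponding wild-type quotient. Normal abundance is then 1. A low value that remains after single-gene rescue but recovers with the complete fragment indicates that the allele affects both products.

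Then look for phenotypes associated with loss of the partner. Score all animals before discarding malformed ones, or the evidence of incomplete rescue will be discarded with them. Run the intended assay against wild type of matching background, because recovery of one trait does not guarantee recovery of another.

Finally, test whether extra expression does harm. Compare wild-type animals carrying zero, one and two transgene copies, using controls matched for insertion site.

The evidence behind this advice comes from one fly allele, and its mechanism is unresolved, so each new allele needs these checks. Single-gene rescue is appropriate when the partner proves unaffected, or when a partial deficiency is wanted.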